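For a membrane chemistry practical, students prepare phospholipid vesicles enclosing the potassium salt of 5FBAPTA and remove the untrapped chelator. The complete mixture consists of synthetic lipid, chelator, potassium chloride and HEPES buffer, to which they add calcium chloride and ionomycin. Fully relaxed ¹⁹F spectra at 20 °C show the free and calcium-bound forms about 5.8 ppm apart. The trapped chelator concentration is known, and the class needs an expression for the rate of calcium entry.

The standard treatment divides the bound area by the sum of the two visible areas, which fails if some calcium-bearing chelator gives no visible signal. That happens in red cells at 20 °C, where part of the complex apparently binds protein and must be sought near 7.3 ppm in a lysate at 37 °C. These vesicles contain no protein, so that species cannot form and the standard treatment applies.

Under full relaxation, the free area F and bound area B have the same proportionality to amount, because both forms carry the same number of fluorine atoms. The whole chelator pool is therefore represented by F + B, and the occupied fraction is

f = B/(F + B).

One chelator binds one calcium ion. With trapped chelator concentration C, chelated calcium per liter of vesicle interior is fC. Between times t₁ and t₂, the mean net entry rate is thus

J = C(f₂ − f₁)/(t₂ − t₁).

Use early points, while plenty of free chelator remains to capture incoming calcium. The students can integrate their existing spectra as they stand, with no warming, lysis or correction.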